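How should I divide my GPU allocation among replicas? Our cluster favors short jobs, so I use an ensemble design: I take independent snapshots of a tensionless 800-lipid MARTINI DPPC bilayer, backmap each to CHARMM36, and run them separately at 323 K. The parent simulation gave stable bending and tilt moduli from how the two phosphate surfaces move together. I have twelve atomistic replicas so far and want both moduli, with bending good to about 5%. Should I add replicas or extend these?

Data like yours arise from thermal ripples whose wavelengths must fit the periodic box, so every replica inherits essentially the same wavevectors from its parent. The leaflets ripple together only below a decoupling wavevector, qd. Backmapping preserves the box but lowers qd from about 1.1 nm⁻¹ in MARTINI to 0.82 nm⁻¹ in CHARMM36. Your four usable wavevector magnitudes become two, and there are three parameters to fit. Neither extra replicas nor extra time will fix that, so backmap a larger patch.

1. Set the window at q < 0.9qd, initially 0.74 nm⁻¹.
2. Calculate L = √(Na/2) for N total lipids, with a = 0.63 nm². List q = (2π/L)√(i² + j²) for integers i and j, and require more than three distinct nonzero magnitudes in the window.
3. Build at least 1,800 lipids. That gives L ≈ 24 nm and four magnitudes, with a fifth at the edge.
4. Run each replica well beyond the relaxation time of its longest ripple, or it will partly reflect its MARTINI starting shape. These modes are much slower in CHARMM36, so budget a microsecond or more overall.
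5. Fourier transform the two phosphorus height fields, dividing by the number of grid points, and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩.
6. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], leaving the bending modulus κ, tilt modulus κθ and qd all free. Update the window, and enlarge the box if too few magnitudes survive.
7. Estimate errors by comparing wavevectors of equal magnitude and varying the fitted range. Expect κθ and qd to trade off.

You should land near κ = 26 kT and κθ = 60 mN/m. MARTINI's κ is roughly 10–15% higher and its κθ about double, so matching the parent is no test of convergence. The size advice has little support beyond CHARMM36 DPPC, so refit qd if you change systems.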